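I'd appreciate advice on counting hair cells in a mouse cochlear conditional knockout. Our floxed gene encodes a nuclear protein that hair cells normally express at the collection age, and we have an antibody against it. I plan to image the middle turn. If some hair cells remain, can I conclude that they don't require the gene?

Co-stain them for your protein first, because Cre can delete unevenly. In mouse retina, Rx-cre clears NFIA from large nasal areas that central dorsoventral sections miss, while AII amacrine cells remaining elsewhere still express it. That doesn't predict your cochlear pattern, so track base and apex as retinal workers track nasal, and compare double-positive density with controls turn by turn. If one turn is better deleted, try counting it separately against the same control turn, checking whether that adds anything to pooled counts. If deletion is even, stay with the middle turn.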